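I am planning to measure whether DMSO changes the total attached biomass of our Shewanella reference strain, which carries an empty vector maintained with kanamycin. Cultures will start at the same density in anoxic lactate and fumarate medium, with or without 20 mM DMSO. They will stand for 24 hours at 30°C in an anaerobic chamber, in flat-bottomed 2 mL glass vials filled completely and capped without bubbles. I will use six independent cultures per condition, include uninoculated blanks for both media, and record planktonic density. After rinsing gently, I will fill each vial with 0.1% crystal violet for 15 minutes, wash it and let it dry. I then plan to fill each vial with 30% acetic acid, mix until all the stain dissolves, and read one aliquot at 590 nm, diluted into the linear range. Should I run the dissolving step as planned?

Adding DMSO gives Shewanella another electron acceptor, and that could change where the cells settle as well as how many attach. One condition might favour the floor of the vial and the other the walls. If your solvent reached only the bottom, such a shift would masquerade as a change in total biomass. You are filling the vial with both stain and acetic acid, however, so the glass that held the culture is all stained and all extracted. Once the solution is mixed, one aliquot represents that whole surface, wherever the cells were.

The completely filled, bubble-free vials also leave no air interface at which a floating film or ring could form and be lost unevenly. A little growth on the cap would be outside a measurement of the glass, but that is a small share of the area. Identical vials give you the same extraction volume, so absorbance corrected for dilution is directly comparable between conditions.

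Would the dissolving itself favour one treatment? A thicker film could release its dye more slowly, but 30% acetic acid dissolves crystal violet well, and you are mixing until the stain is gone. Diluting into the linear range prevents strong samples from being compressed. The DMSO will have been rinsed away by then, and your blanks for both media cover dye retained by glass or medium deposits. Kanamycin and the vector are common to both groups.

DMSO may also alter overall growth, but any resulting change in attached material is still part of what you set out to measure, and your planktonic readings will help you interpret it. Crystal violet binds matrix as well as cells, which suits a question about total biomass, although it will not give you a cell count.

I see no reason to alter the dissolving step, so go ahead as planned. I am confident it will compare the retained stain fairly, and your six independent cultures per condition will show how large any difference is relative to ordinary variation.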